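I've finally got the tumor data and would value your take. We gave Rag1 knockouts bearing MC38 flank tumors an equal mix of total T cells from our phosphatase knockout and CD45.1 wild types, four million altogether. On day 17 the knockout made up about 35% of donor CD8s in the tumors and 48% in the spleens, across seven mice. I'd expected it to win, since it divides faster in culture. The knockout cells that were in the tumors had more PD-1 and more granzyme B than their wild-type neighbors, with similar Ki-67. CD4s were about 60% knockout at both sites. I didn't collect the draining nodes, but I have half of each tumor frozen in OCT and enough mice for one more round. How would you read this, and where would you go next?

My best guess is that the knockout CD8s respond more strongly to antigen, differentiate further and persist less well in the tumor. Their ratio to wild type is about 40% lower there than in spleen, while CD4s show no such drop. Higher PD-1 and granzyme B with similar Ki-67 fit that reading, and faster division in short cultures says little about survival under chronic stimulation. However, PD-1 alone doesn't establish exhaustion, and poorer priming or tumor entry remains possible.

I would proceed in this order:

1. Recheck the existing data. Compare tumor and spleen log ratios within each mouse, since a few expanding clones can skew individual tumors. Normalize each subset to its input if you have it, because equal total T cells needn't mean equal CD8s. Gate on CD3 or TCR beta, as host CD8-positive dendritic cells share CD45.2 with your knockout.

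2. Stain the OCT halves for CD3, CD8 and CD45.1, adding cleaved caspase-3 or TCF1. Knockouts concentrated at the margin would suggest poor penetration, while more apoptosis or fewer TCF1-positive cells would favor poor persistence. Dying cells are cleared quickly, so negative caspase staining won't exclude death.

3. Split the last round between about day 8 and day 17, ideally with five or six mice each. Match and record the CD8 input, and collect draining nodes, spleen and weighed tumors with counting beads. Stain for TCF1, TIM-3, TOX, PD-1, CXCR3 and active caspase-3, with a p15E tetramer and a short EdU pulse, which measures current division better than Ki-67.

4. Reserve three or four mice per harvest for wild-type littermate cells against CD45.1, and read each tissue against that baseline. In CD45.2 Rag hosts, CD45.1 CD8s can outcompete even wild-type CD45.2 CD8s in the spleen while CD4s stay even, so your 48% could hide a knockout advantage. Whether this bias differs in tumors is unknown.

Relative to those controls, an early knockout lead that disappears along with its TCF1-positive cells would support terminal differentiation. A deficit among tetramer-positive cells in the node points to priming, whereas normal nodes with an early tumor deficit point to entry. Poorer accumulation needn't mean poorer killing, but testing tumor control will eventually require separate transfers.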